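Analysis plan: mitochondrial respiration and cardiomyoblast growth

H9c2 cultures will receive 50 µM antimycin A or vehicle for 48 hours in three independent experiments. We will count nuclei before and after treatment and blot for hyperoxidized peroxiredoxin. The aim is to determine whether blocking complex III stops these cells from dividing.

Every experiment will include three antimycin lots from at least two suppliers. At this dose, one lot can arrest H9c2 cells while others barely slow them, despite similar hyperoxidation, so repeats from one vial cannot establish the cause.

We will calculate doublings as log2(final count/initial count) and report each lot's difference from vehicle without pooling. Oxygen consumption will verify inhibition throughout treatment. We will attribute arrest to complex III only if all lots that block respiration produce it. Continued division under any such lot will mean that inhibition alone is insufficient under our conditions.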